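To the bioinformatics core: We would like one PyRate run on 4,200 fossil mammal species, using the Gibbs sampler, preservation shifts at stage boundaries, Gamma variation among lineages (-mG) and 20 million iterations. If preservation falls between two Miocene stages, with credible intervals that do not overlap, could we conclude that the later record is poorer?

Thank you for the request. Both intervals would come from a single chain. Uncertainty calculated within one setup omits whatever the setup itself contributes. In face perception, for instance, successive groups of women prefer men's faces slimmed in photographs, yet the preference vanishes with 3D models, for unknown reasons. More raters of photographs would never reveal that.

Your posterior samples resemble those raters, and your chain the one format, though only the logic is shared. The intervals could be too tight, and you might seek a geological explanation for a fall that another run would not reproduce.

So that conclusion would be premature. With some large marine datasets, combining Gibbs sampling and -mG yields replicates that each look converged but disagree greatly on preservation, probably owing to poor mixing. We can only suspect this for mammals, and would keep -mG if long independent runs agreed. Otherwise, we propose ten age-randomised replicates without it, accepting that lineage differences go unmodelled. We would also run Gibbs and Metropolis-Hastings on a subset, where their estimates should nearly coincide. Before reporting the fall, check that all effective sample sizes pass 200 and that the replicates agree in both stages.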